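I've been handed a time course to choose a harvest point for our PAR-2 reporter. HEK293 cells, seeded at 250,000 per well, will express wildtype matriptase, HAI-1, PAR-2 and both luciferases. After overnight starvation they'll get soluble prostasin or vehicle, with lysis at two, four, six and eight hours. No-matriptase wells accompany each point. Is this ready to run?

A protein that ordinarily works from a surface is being added free, which makes me pause. Stripping away context can erase an interaction that relies on it. Some antibody fragments, after all, miss their receptor on cells unless a particular drug is present, probably to complete their binding site.

For that to hurt here, my matriptase would have to depend on the missing context. Zymogen-locked R614Q apparently does: it looks dead with soluble prostasin yet signals well with the coexpressed, anchored form, probably because its low activity demands a close neighbor.

But the only matriptase on these plates is wildtype, which responds to soluble prostasin, and I'm inferring nothing about activation cleavage. Adding protein also gives me the defined start that a time course needs. I'll run it as written and pick the time with the clearest induction over controls.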